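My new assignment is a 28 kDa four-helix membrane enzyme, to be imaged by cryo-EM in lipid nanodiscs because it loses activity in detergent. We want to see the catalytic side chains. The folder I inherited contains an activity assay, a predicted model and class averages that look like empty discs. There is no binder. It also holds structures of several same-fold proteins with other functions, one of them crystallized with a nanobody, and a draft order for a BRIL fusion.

The most important step is to open that nanobody structure and see whether its epitope can be moved onto my enzyme. If the contacts fall mainly on one short loop, I may get a rigid handle without raising a binder. The relative's different function is no obstacle.

The BRIL order can wait. Its junctions might bend however good the prediction looks, and aligning on its Fab would then smear my active site. A nanodisc would not remove that hinge.

Next I need to establish that my corresponding loop is about as long, is poorly conserved among orthologs and can be mutated without harming catalysis. If it matters for function, or the epitope spans several loops, I return to BRIL.

Otherwise I will overlay the donor complex on my model and exchange the complete epitope-bearing stretch. I will join the sequences where their backbones coincide, keep the helices in register and insert no linkers. Then I will inspect the surroundings and change any residues that support the loop or meet the nanobody to match the donor. I should also check clearance from the disc.

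For bulk, I will make the nanobody recognizable to NabFab, the universal anti-nanobody Fab, by copying the Fab-contacting framework positions from TC-Nb4 and leaving the antigen contacts intact.

After comparing expression and activity with wild type, I will reconstitute the chimera and add the adapted nanobody, NabFab and the anti-Fab nanobody that stiffens its elbow. I will freeze only when all four run together on gel filtration.

The precedent is a single carrier-fold protein, so my fold is a real gamble, and a pilot dataset comes first. Success means detail in the enzyme's helices, however good the Fab looks. If we ever get a BRIL map, even a coarse one, I will compare overall conformations. I will label the transplanted loop as non-native.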